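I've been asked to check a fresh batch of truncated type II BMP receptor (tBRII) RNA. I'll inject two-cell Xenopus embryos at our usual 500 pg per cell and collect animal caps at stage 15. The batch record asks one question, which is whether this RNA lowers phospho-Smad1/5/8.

The obvious choice is a phospho-Smad1/5/8 blot against tracer-only caps. Do I need more? tBRII also suppresses Activin/Nodal signaling in caps, though labs don't all get the same results. If I were attributing retina formation to BMP loss alone, I'd check phospho-Smad2 in our hands and reconsider the dose, reagent or interpretation if it fell. But I'm only asking whether this batch lowers the signal I'm measuring directly, and Smad2 can't change that answer. I'll run the usual blot with a loading control and pass the batch if phospho-Smad1/5/8 clearly drops.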